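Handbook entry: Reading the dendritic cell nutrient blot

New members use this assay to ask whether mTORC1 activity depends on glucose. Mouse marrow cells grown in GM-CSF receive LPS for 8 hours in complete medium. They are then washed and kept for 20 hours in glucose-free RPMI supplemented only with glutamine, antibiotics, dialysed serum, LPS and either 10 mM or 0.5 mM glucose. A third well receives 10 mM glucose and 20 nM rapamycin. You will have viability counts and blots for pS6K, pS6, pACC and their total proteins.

A glucose response can be hidden when galactose replaces glucose, because these cells then respire enough to keep AMPK off and mTORC1 on. Our deprived medium contains no replacement sugar, so compare the lanes directly.

1. Look at the viability counts first. Dying cells can lose phosphorylation for reasons unrelated to nutrient sensing.
2. Divide each phosphoprotein signal by its total protein signal. This separates a change in phosphorylation from a change in abundance or loading.
3. Find the rapamycin lane. It shows how much signal remains when mTORC1 is off.
4. Compare pS6K and pS6 at 0.5 mM with their values at 10 mM. Glucose is the only ingredient that differs, so a fall towards the rapamycin level in viable cells shows that mTORC1 activity depends on it.
5. Read pACC alongside them. A rise indicates AMPK activation, as expected when energy is short.
6. Record the conclusion with the concentration and harvest time. The assay measures sustained signalling and does not describe the first few hours.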